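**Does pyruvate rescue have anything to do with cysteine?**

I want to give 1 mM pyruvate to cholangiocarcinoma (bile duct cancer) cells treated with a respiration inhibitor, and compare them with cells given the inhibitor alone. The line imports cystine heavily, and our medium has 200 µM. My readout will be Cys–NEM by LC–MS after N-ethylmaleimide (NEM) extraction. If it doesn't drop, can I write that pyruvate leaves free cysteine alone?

**Best answer:** That peak alone won't support the sentence. In cells like yours, pyruvate ties up cysteine as 2MTDC, and extracting with NEM depletes this adduct. Adding 1 mM pyruvate increases 2MTDC and decreases cysteine's irreversible triose phosphate conjugates, 1DC and 3GC, with no drop in Cys–NEM. The likely reason is that NEM picks up released cysteine and masks a smaller free pool, though pyruvate could be draining triose phosphates instead. The pattern is clearest at 800 µM cystine and less certain at your 200 µM, so check how much it matters.

You can't equalize pyruvate in a rescue, so double your wells.

- For Cys–NEM, extract half in 80% methanol, 0.5 mM NEM and 2 mM ammonium formate, pH 7.
- Give the rest 500 µL of plain 80% methanol per well. Set some aside unspiked for 2MTDC and triose phosphates, and don't quantify cysteine from it.
- Most importantly, pre-react a known amount of cysteine with excess pyruvate and put it through both solvents. Use it to convert each group's loss of 2MTDC with NEM into a share of that group's Cys–NEM.
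- Make relative conjugate standards by reacting 2.5 mM 3,3-D2-cysteine with 1 mM dihydroxyacetone phosphate for 1DC and, in another tube, 1 mM glyceraldehyde-3-phosphate for 3GC. Dilute each in ten volumes of NEM solvent, then dilute the 3GC solution 1:10 in the 1DC solution.
- Take up dried samples in that mix at 40 µL per µL of cell volume. Either extract works for the conjugates. Check identities by retention time and MS/MS.
- Save spent medium, because the conjugates are exported.

The conjugates also depend on glucose metabolism, which your inhibitor may disturb. Use them only as backup, and only if triose phosphates and export stay level.

Whatever you find, label Cys–NEM "chemically available cysteine". If the bound share is small, carry on with your assay. If it is substantial and differs between groups, give 2MTDC its own panel and drop that sentence.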